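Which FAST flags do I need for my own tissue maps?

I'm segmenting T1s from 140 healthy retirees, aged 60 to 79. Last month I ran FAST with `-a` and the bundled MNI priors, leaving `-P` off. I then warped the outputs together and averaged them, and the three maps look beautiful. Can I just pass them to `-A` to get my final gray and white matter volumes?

You'll want `-A` for the maps, `-a` for their transform to each brain, and `-P` to use them through final classification. But rebuild the maps first.

Leaving `-P` off last month didn't protect you. Merely starting from MNI priors can produce too much white matter and too little gray, even in young brains. Averaging smooths away individual noise and keeps shared bias, so beautiful maps can still be wrong.

Rerun FAST on the native, bias-corrected, skull-stripped images without any of those three flags. Check that white matter lesions aren't repeatedly being called gray. Split your retirees into sixties and seventies, and make a template for each: equalize gray matter intensity, align rigidly to MNI, average, then iterate nonlinear registration and averaging until successive versions barely differ. Warp the fresh partial volume maps across and average per tissue. Those are the priors to register back and use with all three flags.

Support at these ages is mostly indirect, so compare your old, prior-free, and new pipelines against some hand-labeled scans kept out of the templates. There's no correction factor for your old volumes.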